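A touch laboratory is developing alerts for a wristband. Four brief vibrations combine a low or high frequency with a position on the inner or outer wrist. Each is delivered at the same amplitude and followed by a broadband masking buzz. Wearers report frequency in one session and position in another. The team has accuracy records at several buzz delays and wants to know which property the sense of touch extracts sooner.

Each answer comes from either feeling the target or guessing. Suppose low vibrations are felt with probability a and high ones with probability b, equally often presented and correctly classified when felt. Wearers answer "low" on a proportion c of unfelt trials. Frequency accuracy is then

[a + (1 − a)c + b + (1 − b)(1 − c)]/2.

Subtracting the value at c = 0.5 leaves (c − 0.5)(b − a)/2. Position gains nothing, because each site carries both frequencies. With a = 0.3, b = 0.7 and c = 1, frequency leads by ten percentage points without being processed sooner. Identical amplitudes and pooled calibration leave this term intact.

The term vanishes when a = b, which dictates the procedure. Run present/absent trials, half containing only the buzz, across delays. Calculate each wearer's d′ = z(hit rate) − z(false-alarm rate) for each vibration. Adjust individual amplitudes until detection agrees at intermediate delays, retest, and use those settings for both judgements.

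This remedy rests more on reasoning than testing, so retain a detection block to confirm the match.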